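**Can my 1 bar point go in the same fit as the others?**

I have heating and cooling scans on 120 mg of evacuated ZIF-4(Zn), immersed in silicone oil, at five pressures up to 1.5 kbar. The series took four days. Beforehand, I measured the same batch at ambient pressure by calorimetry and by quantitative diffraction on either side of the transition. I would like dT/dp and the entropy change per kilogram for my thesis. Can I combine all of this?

Ambient and pressurized scans belong on one phase boundary as long as they describe the same material. That can fail when a medium such as compressed nitrogen enters the pores, lastingly shifts the transition and deactivates part of the powder. You used silicone oil, which stays outside the pores, and ZIF-4 is reported to remain reversible in it up to 4 kbar. Your 1.5 kbar is comfortably inside that range, so combine the data as usual.

1. Subtract a baseline from each scan and read off the transition temperature. Use the same definition, onset or maximum, throughout, and keep heating and cooling separate because the transition has hysteresis.

2. Integrate each peak to get its heat, Q. For a reasonably narrow peak, ΔS(total) = Q/(mT), where T is the transition temperature in kelvin and m is the mass of powder without the oil.

3. Take the fraction that never transforms from the diffraction you already have, since even fresh batches can contain such crystals. With no other phase present, f = 1 − w(untransformed) and ΔS(active) = ΔS(total)/f. Report both values.

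4. Plot transition temperature against pressure, including your original 1 bar point, and fit each branch for dT/dp. If the boundary curves, quote a local slope and the pressure at which it applies.

5. Compare the slope near ambient pressure with dT/dp = Δv/ΔS(active), taking the specific volume change from your unit cells. With Δv in m³/kg and ΔS in J/K/kg, the result is in K/Pa. Multiply it by 10⁸ to get K/kbar.

The four days under pressure call for no extra correction or exposure series. The oil squeezed the empty framework from outside, and your initial measurements remain the right reference.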